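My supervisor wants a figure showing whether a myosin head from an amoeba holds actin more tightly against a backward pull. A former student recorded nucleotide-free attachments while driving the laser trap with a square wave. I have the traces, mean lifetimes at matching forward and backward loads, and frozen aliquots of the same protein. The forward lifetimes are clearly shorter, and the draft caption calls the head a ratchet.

That caption could mistake an effect of the square wave for a property of myosin. Every edge of the wave delivers a loading spike, which might hasten release in just one direction. Dropping the shortest events would not help, since the survivors took the same jolt. I know of no demonstration in myosin, only in one piece of dynein, but the aliquots let me find out.

The essential experiment is to raise the load slowly. With the trap fixed at 0.06 pN/nm, I'll run the stage to and fro at 90 nm/s, rejecting any binding that starts with the bead off center. Slopes over the 200 ms preceding release will give me the real loading rate. Multiplying that by the probability density of rupture at each force, then dividing by the fraction surviving that far, gives the release rate.

I'll bootstrap the errors, compare forward and backward rupture forces by a Kolmogorov–Smirnov test, and confirm that I can resolve a known asymmetric binder. If either direction's rates depart from the student's, the caption must say that the asymmetry varies with loading protocol.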